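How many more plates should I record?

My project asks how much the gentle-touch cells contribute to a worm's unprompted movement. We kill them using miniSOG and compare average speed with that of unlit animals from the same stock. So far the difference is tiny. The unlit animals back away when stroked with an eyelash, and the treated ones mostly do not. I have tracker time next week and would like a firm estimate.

**Accepted answer:** The standard move is to enlarge both groups, but that only sharpens your estimate of what illumination adds. Unlit miniSOG worms can already crawl poorly, which shrinks or hides the neurons' contribution at any sample size. Your eyelash test does not clear them, because worms with locomotor defects can still respond to most touches.

Spend next week on transgene-free animals of the same background. Run them alongside your stock, each lit and unlit, plus a mec-4 loss-of-function strain that should be sluggish. Film hermaphrodites on a bacterial lawn, protected from vibration, stray light, and temperature shifts. Other conditions can conceal the sluggishness.

First subtract unlit noncarrier speed from unlit carrier speed, allowing for plate and day in the confidence interval. A clear deficit means you need an independent or weaker-expressing line before interpreting the tiny difference. If the baselines agree closely, light alone does nothing, and mec-4 is slow, your original comparison stands.

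The problem may not affect every strain, and experience differs between labs. This run will check yours.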